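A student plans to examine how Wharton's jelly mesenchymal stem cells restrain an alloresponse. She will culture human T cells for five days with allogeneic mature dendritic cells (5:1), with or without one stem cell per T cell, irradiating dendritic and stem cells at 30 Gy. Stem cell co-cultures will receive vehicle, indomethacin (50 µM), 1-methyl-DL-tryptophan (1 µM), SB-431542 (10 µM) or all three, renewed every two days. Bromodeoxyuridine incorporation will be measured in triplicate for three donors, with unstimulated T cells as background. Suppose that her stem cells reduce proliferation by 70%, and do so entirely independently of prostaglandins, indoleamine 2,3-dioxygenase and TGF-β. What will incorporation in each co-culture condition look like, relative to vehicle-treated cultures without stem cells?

The signal begins when bromodeoxyuridine enters cells that are replicating DNA. Dendritic and stem cells could in principle contribute, but mature dendritic cells scarcely divide, and 30 Gy largely arrests the stem cells. Repair synthesis adds little beside a five-day alloresponse. Incorporated label stays in T cell DNA, so the main opportunity for loss comes when medium is removed from these nonadherent cells. Stem cells might retain some T cells preferentially, but the usual centrifugation before fixation should keep that difference small. After background subtraction, the number should reflect T cell DNA synthesis.

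The inhibitors could also act directly on the alloresponse. SB-431542 blocks signalling by TGF-β from serum and leukocytes, while indomethacin removes dendritic cell prostaglandins and may slightly slow growth at 50 µM. However, mature dendritic cells at this ratio already provide a strong stimulus, and any gain remains subject to the stem cells' suppression. An illustrative 20% change would move incorporation from 30% to 24% or 36%. Mimicking complete rescue would require more than a tripling, which is unlikely. Inhibitor-treated cultures without stem cells would measure any such shift.

The 1-methyl-DL-tryptophan concentration is far below the hundreds of micromolar normally needed to inhibit indoleamine 2,3-dioxygenase in tryptophan-containing medium. That cannot change the outcome here, because the enzyme is assumed to play no part. It does mean that she would need roughly 0.5–1 mM, with a fall in kynurenine confirmed, to demonstrate that independence experimentally.

Under the stated assumption, incorporation should be about 30% of the stem-cell-free reference in all five co-culture conditions: vehicle, indomethacin, 1-methyl-DL-tryptophan, SB-431542 and the triple combination. Small drug-related deviations are possible, but none should substantially restore proliferation.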